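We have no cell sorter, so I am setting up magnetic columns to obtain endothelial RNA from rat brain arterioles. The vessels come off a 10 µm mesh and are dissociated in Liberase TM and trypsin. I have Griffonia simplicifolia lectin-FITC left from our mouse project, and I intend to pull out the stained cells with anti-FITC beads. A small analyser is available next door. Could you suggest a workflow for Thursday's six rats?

That column would probably give you smooth muscle RNA. Despite its endothelial binding in mouse brain, the lectin labels smooth muscle in this type of rat digest, so the unstained endothelium would wash through. Select your cells by CD31.

1. Before Thursday, take a pilot stained with lectin-FITC and anti-CD31-PE next door. Findings are sparse and differ among labs, so check that the labels fall on different cells. Extensive double staining would rule out assigning identity by lectin alone.
2. Include anti-CD11b in a third colour to measure myeloid cells.
3. For endothelium, label with anti-CD31-PE and retain the cells on anti-PE beads. Keep CD11b off PE here, or you will collect microglia and macrophages too.
4. If you also want smooth muscle, deplete the flow-through with PE antibodies against CD31 and CD11b and anti-PE beads, then use your lectin and anti-FITC beads.
5. Compare the fractions with whole cortex by quantitative RT-PCR. The lectin fraction should be rich in Acta2 and Myh11 and poor in endothelial, myeloid, glial and neuronal markers.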